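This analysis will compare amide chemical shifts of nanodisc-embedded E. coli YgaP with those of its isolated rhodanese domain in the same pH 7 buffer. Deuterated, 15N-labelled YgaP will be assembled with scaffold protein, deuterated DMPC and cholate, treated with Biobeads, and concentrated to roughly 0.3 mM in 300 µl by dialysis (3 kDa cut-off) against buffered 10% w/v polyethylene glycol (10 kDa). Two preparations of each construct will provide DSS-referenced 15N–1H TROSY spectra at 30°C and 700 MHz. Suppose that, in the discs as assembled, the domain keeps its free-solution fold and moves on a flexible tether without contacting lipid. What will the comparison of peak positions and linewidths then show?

Amide shifts report local structure and environment, whereas linewidths mainly report how quickly each region tumbles. A domain that keeps its fold and avoids the lipid retains its chemical environment, and a flexible tether lets it reorient much faster than the disc.

Could the concentration step perturb it? The 10 kDa polyethylene glycol is largely held outside the 3 kDa membrane and acts by drawing out water, while buffer salts equilibrate. Any traces of shorter polymer that enter are unlikely to shift amides or aggregate discs appreciably, and stopping at 300 µl keeps the sample well hydrated. This step should not affect the reading.

The rhodanese peaks should therefore superimpose closely on those of the isolated domain, within a few hundredths of a ppm in the proton dimension, with larger changes confined to residues near the linker junction. They will be moderately broader because the tether restricts tumbling, but much sharper than the additional transmembrane signals, which will be broad and in some cases undetectable.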